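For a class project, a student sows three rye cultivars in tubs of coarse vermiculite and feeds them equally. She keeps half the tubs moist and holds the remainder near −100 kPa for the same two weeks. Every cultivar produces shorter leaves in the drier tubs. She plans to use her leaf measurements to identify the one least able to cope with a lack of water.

Question 1. When can stunting in drying pots misrepresent sensitivity to water shortage?

Answer. It can when the medium hardens. Even loose, sandy soil may reach about 1 MPa, which impedes roots and thereby restricts shoots.

Question 2. Does that concern apply to her tubs?

Answer. It does not, because vermiculite gains very little strength on drying. She can attribute the shorter leaves to lack of water.

Question 3. How should she identify the most sensitive cultivar?

Answer. She should divide dry by moist mean leaf length for each cultivar and choose the lowest ratio, checking that the gap exceeds sampling error.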